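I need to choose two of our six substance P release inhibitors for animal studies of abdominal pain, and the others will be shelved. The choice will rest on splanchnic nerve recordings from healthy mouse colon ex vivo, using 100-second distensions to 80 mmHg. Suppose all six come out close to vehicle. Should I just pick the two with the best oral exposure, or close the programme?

Do neither on that evidence, because your assay can hide active compounds. In isolated mouse colon, those short distensions show no detectable effect of cromolyn, a release inhibitor, or even of blocking substance P receptors with aprepitant. Each removes roughly a third of the total response when the colon fills slowly to 120 mmHg. Run all six at 1 mL/h up to 120 mmHg, with separate vehicle and 10 µM aprepitant groups. Compare areas under the pressure-response curves, and choose your two from those that reduce firing relative to vehicle.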